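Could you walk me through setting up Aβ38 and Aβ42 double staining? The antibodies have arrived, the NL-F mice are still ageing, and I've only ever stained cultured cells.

Start by checking that both antibodies are specific for their C-terminal ends and come from different host species. If they share a host, use directly conjugated primaries or adjacent sections. While your mice age, practise on borrowed tissue, ideally NL-G-F brain or an Alzheimer's case with amyloid angiopathy, where vessels provide an Aβ38 positive control.

Perfuse with PBS and fix in Bouin's fluid for 24 hours, because paraformaldehyde can leave Aβ38 undetectable in NL-F paraffin sections even when Aβ42 stains well. Buy it ready-made and don't let it dry out, as dry picric acid is explosive. In a few mice, fix one hemisphere in 4% paraformaldehyde to check the difference. Wash in 70% ethanol and have a core cut 5 µm paraffin sections onto charged slides. Dewax in xylene and rehydrate through graded ethanols. The main change from cells is antigen retrieval: give four minutes in 98% formic acid in a hood. Citrate heating alone is a poor substitute.

Wash well and block for an hour in 5% donkey serum with 0.1% Triton. Apply both primaries overnight at 4°C in a humid box, starting at the datasheet dilutions or 1:200. Wash, add cross-adsorbed donkey secondaries at 1:500 for an hour, then DAPI and mount. Never let sections dry. Put Aβ38 in far red, where aged brain autofluoresces less, and add mouse-on-mouse block for any mouse primary.

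Include wild-type, no-primary and single-primary controls. NL-F plaques are sparse before about 12 months and dominated by Aβ42, so faint Aβ38 may be real, but a working human control won't rule out a fixation problem in the mice.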